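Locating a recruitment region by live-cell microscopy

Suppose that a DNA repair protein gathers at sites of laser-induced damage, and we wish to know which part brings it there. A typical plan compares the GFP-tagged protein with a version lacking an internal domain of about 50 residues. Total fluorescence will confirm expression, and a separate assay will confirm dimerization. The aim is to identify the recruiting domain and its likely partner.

A recruitment curve is produced by following fluorescence at the damaged spot over time. It records what the entire altered molecule does, so a flat curve cannot by itself locate a function. Removing a large internal piece can abolish an activity of the intact piece next to it, even when the protein is present and otherwise active. The established example is a single activity of adenoviral E1A, in reporter assays in one cell line. Imaging relies on the same inference and calls for the same precautions.

Begin by dividing the domain and both flanks into consecutive deletions of 10 to 25 residues, using surface substitutions within compact folds. Image each beside wild type and the GFP-only vector.

Next, truncate from both ends. A fragment recruited with the original specificity despite lacking the domain shows that the domain is not essential, although it does not explain the original failure.

Finally, repair inactivating small deletions, especially between domains, with scrambled or unrelated sequence of matching length. Assess recruitment and dimerization separately, taking recovery as a sign of a probable spacer.

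If only a flanking deletion prevents recruitment and the working fragment contains that flank, assign recruitment to the flank.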